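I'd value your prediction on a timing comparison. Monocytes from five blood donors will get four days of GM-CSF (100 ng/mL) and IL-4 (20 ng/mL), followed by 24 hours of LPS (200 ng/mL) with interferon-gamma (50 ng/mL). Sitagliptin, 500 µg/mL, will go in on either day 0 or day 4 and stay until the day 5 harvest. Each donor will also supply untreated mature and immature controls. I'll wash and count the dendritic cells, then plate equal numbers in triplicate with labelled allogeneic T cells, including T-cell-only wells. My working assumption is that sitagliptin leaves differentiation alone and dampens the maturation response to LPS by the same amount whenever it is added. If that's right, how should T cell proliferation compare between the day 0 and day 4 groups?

I'll follow the cells from monocyte to proliferation readout. During the first four days, only one group sees sitagliptin, but on your assumption both reach day 4 as equivalent immature dendritic cells. Both then meet LPS and interferon-gamma with the drug present, provided any medium change replaces it, so both should mature to the same reduced extent.

Where could cells be lost along the way? The dose is about 1 mM, far above what DPP-4 inhibition needs, and I wonder whether five days of it could kill more cells than one day. But you wash and count before plating, so cells that have died mostly reduce the yield, without reducing the number of stimulators per well, as long as you count live cells. To create a false timing effect, a substantial fraction of the day 0 cells would have to pass as viable and then fail in coculture. The concentration alone doesn't establish that for a fairly water-soluble drug, and such injury would sit poorly with the unaffected differentiation you are assuming. I'd record yield and annexin V staining at harvest, but I wouldn't predict a difference on those grounds.

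Next I follow the drug, since sitagliptin carried into the coculture could act on the T cells directly. A couple of washes and dilution into fresh medium should lower the free concentration by roughly a thousandfold or more. Whatever remains inside the cells is diluted into a far larger well volume and should be similar after one day or five, so that is unlikely to separate the groups.

If your assumption holds, I expect about the same T cell proliferation in the day 0 and day 4 groups within each donor. Both should fall below the untreated mature controls, probably remain above the immature controls if suppression is partial, and exceed the T-cell-only wells. Consistently lower proliferation with day 0 treatment, at comparable viability, would argue against your assumption.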